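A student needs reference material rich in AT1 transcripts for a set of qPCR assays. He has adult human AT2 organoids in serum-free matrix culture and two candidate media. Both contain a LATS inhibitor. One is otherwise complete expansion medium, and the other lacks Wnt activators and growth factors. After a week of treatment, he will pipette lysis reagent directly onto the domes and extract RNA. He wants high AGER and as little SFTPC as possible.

Match the medium to the harvest first. Here, that means using the ordinary withdrawal recipe with the LATS inhibitor.

Question 1. When would that recipe be a poor choice?

It is risky when cells must come out alive and single, as for sorting or metabolic assays. Adult organoids treated this way can become small, unhealthy and very difficult to disperse. One would then inhibit LATS in complete medium, accept a mixed, mostly transitional population, and allow up to thirty minutes of monitored digestion.

Question 2. Does that concern apply to this student?

It does not, because he lyses the organoids in their domes. There is no dissociation to survive. Complete medium would also preserve AT2 cells, whose SFTPC transcripts would work against his aim.

Question 3. How should he proceed?

He should expand for about ten days, change to the withdrawal medium with inhibitor, and feed every two to three days until lysis. He should pool domes if they are small, check RNA integrity, and confirm that AGER rises and SFTPC falls relative to untreated organoids, using stable reference genes.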